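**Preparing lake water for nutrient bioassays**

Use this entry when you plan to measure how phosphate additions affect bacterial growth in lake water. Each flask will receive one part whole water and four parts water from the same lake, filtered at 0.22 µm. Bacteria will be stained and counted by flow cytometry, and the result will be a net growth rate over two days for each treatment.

1. Count fresh filtrate from every batch, using the working membrane and volume. In coastal seawater, about a tenth of heterotrophic prokaryotes pass 0.22 µm polyethersulfone, especially small ones, which shifts the taxonomic mix. The fraction is not established for lakes, and it varies with membrane material.

2. Run stained whole water and a cell-free blank at the same settings, which must detect small, dim cells. This separates cells from background.

3. Calculate f = (filtrate − blank)/(whole water − blank). Treat carryover as negligible if filtrate does not exceed the blank.

4. Plan for N₀ = N × (0.2 + 0.8f), where N is whole-water abundance. If f matched the seawater default of 0.12, dividing N by five would miss a third of the starting cells and inflate growth.

5. Incubate a flask of filtrate alone, whatever its first count, because any cells present may multiply.

6. Count all flasks at time zero, so that rates rest on actual abundances. Subtract only the cell-free blank, and report ln(Nₜ/N₀)/t.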